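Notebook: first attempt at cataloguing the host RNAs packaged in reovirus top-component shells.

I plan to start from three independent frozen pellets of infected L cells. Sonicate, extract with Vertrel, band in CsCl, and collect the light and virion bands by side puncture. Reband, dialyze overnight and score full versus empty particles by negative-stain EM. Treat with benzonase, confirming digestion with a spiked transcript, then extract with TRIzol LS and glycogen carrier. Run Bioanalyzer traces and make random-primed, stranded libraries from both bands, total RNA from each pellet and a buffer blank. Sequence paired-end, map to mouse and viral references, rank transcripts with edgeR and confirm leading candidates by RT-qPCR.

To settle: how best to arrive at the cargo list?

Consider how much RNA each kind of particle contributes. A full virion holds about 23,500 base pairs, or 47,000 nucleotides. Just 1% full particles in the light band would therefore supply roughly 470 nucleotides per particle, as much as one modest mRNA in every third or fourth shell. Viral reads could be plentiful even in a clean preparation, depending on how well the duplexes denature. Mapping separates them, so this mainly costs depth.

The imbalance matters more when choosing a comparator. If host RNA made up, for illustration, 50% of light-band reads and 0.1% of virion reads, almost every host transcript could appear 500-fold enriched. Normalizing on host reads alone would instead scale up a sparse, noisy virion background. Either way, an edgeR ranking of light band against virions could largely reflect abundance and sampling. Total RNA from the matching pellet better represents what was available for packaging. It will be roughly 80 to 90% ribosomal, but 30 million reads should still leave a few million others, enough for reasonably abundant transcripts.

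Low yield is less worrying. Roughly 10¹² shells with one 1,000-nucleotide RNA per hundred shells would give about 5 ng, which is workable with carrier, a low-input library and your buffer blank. But could that much arrive without any shell? A pellet of 10⁸ cells holds on the order of a milligram of RNA, so a few parts per million would match the cargo. Protein-rich cellular complexes could follow the light band through both gradients and shield their RNA from benzonase, even while the naked spike is digested. Such RNA would exceed the buffer blank and could look enriched over total RNA merely because it survives purification.

I would therefore carry three uninfected pellets of equal cell number through every step, collecting the same gradient positions whether or not a band shows. Define candidate cargo by enrichment over the matching mock fraction, starting with eightfold and adjusted p below 0.01. Since sequencing gives only proportions, run your RT-qPCR on equal volumes of shell and mock fractions. Report unenriched RNA, however abundant, as indistinguishable from background.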